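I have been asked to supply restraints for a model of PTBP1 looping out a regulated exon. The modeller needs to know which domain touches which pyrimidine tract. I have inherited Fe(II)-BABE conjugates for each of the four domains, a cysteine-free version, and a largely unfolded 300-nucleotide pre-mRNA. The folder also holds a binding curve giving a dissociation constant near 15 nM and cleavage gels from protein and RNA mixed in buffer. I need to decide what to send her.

What catches my eye is that PTBP1 had this RNA all to itself. It accepts almost any short pyrimidine run, so those gels may mix preferred contacts with incidental ones, and the model would try to satisfy them all. I want competitors present. Dilute nuclear extract will scavenge some radicals, but its proteins probably mask enough poor sites to make that worthwhile.

I will flash heat the RNA to 95°C, snap cool it, and use 0.1 µM in 100 mM KCl, 2.5 mM MgCl₂ and 20 mM HEPES-KOH, pH 7.4. Each tube, about 33 µL, gets splicing-competent nuclear extract at 9% by volume. I will keep 1 mM ATP and 20 mM creatine phosphate in, though I do not know that they matter. Our reticulocyte lysate is no substitute, because its catalase would remove the peroxide.

The binding curve tempts me to economize on protein, but it says little about occupancy amid competitors. I will run 0.9 and 1.2 µM conjugate, around ten times the RNA.

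After 30–45 minutes at 30°C and 5–10 minutes cooling, I will bring fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%. The tubes stay on ice for 10 minutes, then receive one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol before RNA recovery and primer extension.

My denominator will be the mock-conjugated cysteine-free protein in matching extract, with lanes scaled by unchanging background bands. I will count enhancements of twofold or more as strong, and keep weak ones, from 1.2-fold to twofold, only if they recur.

The benefit is poorly documented and its size unknown, so I will titrate in both buffer and extract and let reproducible ratios decide. If shifting registers leave few strong cuts, I will seek a substrate with fewer tracts. She gets restraints only from variants that still regulate splicing, and only for cuts lost on mutating the domain's binding face or its tract. I must also tell her that contact does not prove a role in repression.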